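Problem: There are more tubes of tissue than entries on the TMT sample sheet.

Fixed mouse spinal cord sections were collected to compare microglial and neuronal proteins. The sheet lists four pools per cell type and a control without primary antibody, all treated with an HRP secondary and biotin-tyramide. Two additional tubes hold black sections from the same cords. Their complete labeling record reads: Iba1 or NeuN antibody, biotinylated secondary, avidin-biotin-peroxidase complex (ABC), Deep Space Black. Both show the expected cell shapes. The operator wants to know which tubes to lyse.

Solution: Lyse the nine listed samples and keep the two additional tubes as histology references.

Leaving out black sections is wasteful when they were tyramide-biotinylated like the other replicates and only then stained with ABC and Deep Space Black. Such tissue can still be enriched after hot SDS lysis, so it should be kept and checked against its unstained counterparts.

The record for these two tubes, however, contains no biotin-tyramide. Their added biotin is on the secondary antibody and in the ABC reagent, and none was deposited on the proteins of the marked cells. A pulldown would recover mainly staining reagents, naturally biotinylated proteins and background. These sections were never proteomic replicates, so nothing is lost by omitting them.

Continue with the normal preparation.

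1. Confirm that the listed samples were biotinylated under matching conditions. Quench remaining peroxidase in 3% hydrogen peroxide for an hour, then wash.
2. Sonicate each sample in its own tube in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate.
3. Hold the tubes at 99 °C for an hour. Give this step its full time, because fixed tissue releases protein poorly under mild conditions.
4. Spin out debris, measure protein, and take an equal amount from every lysate. Reduce and alkylate it.
5. Bring the SDS down to 2%, bind to streptavidin beads, wash, and digest on the beads.
6. Give each digest a separate, randomly chosen TMT channel.
7. Inspect total signal before normalization. The control without primary antibody should be well below the labeled pools.
8. Use principal component analysis and a clustered heatmap to check that pools group by cell type, then compare microglia with neurons. Count pools from a single animal as technical replicates.

The analysis needs no term for staining, because none of the measured samples was stained.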